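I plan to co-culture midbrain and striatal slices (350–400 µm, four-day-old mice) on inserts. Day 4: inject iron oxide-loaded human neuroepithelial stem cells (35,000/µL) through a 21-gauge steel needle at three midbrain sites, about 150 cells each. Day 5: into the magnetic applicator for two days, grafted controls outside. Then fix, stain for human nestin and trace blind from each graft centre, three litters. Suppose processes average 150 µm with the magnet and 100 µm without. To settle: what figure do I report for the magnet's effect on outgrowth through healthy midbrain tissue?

The arithmetic gives me 50 µm more, or 50%, but I need to check what tissue those processes are crossing. At 35,000 cells/µL, 150 cells occupy about 4 nL of suspension, equivalent to a droplet roughly 200 µm across. A 21-gauge needle is about 820 µm wide, with a bore of about 510 µm. That is twice as wide as the slice is thick, and slices thin further in culture.

So I picture each graft sitting in a puncture with a radius of up to roughly 400 µm, surrounded by crushed tissue. Processes reaching 100 or 150 µm from the graft centre would both end inside that footprint. Could using only the bevel tip, or the tissue closing up, rescue this? The damage would have to extend well under 100 µm from the centre, which seems unlikely with this needle. Three punctures would also injure much of a small midbrain slice, and tissue that closes within three days is still a wound, with debris and reactive glia.

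The controls have the same injury, so the comparison can still show a magnet effect. However, pulling a process across a cavity, debris or bare insert membrane tells me little about pulling it through intact neuropil.

I would therefore report no figure for healthy midbrain tissue. I would describe the result as 50 µm (50%) longer nestin-positive processes within the injection site. To get the intended figure, I would deliver cells through a pulled glass pipette of roughly 30–50 µm, or place them on the slice surface, map damage with propidium iodide and host markers such as GFAP, and measure only growth into intact tissue.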